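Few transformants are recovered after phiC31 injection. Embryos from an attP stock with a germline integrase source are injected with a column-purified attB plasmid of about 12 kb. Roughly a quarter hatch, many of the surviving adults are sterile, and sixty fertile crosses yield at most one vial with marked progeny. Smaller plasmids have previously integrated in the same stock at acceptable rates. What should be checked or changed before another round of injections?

Injection damage or toxic DNA is the first thing to address, because low hatching and frequent sterility are not explained by plasmid size. A 12 kb construct integrates less efficiently than a small one but is well within the range of phiC31.

To separate the causes, inject about 100 embryos each with buffer, a previously successful plasmid and the new one, leaving another batch mounted but uninjected.

If only the new plasmid lowers hatching, prepare it endotoxin-free, precipitate it, wash thoroughly with 70% ethanol and inject at about 200 to 400 ng/µL. Spin it for ten minutes before loading, since clogs encourage wider needles and higher pressure.

If buffer also kills, use sharper needles and smaller volumes, entering just inside the posterior end before pole cells form. Damage there can cause sterility. If uninjected embryos die too, reduce drying and bleach exposure and check the stock's health.

If survival recovers but only the small plasmid integrates, sequence attB and the marker, and check that the DNA is intact and mostly supercoiled. If neither integrates, obtain fresh integrase stock.

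Then aim for 100 to 150 fertile crosses. With mini-white, age the progeny a few days, as faint eyes are easily missed. If that fails, try an efficient site such as attP40 or attP2, or a commercial injection service.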